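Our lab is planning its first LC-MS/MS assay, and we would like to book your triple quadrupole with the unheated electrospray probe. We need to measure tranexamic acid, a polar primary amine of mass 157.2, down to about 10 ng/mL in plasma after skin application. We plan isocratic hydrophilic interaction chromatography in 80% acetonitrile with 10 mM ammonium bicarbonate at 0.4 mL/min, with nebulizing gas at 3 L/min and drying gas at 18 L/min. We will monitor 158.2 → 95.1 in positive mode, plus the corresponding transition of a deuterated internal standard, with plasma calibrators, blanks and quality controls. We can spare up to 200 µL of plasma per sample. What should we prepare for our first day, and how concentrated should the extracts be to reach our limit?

The concentration you need depends on how much analyte reaches the ion you monitor, so I will start with the amount available. Precipitating 100 µL of plasma with 400 µL of acetonitrile turns 10 ng/mL into 2 ng/mL, in a solvent matching your mobile phase. Injecting 5 µL delivers 10 pg, which is plausible for a triple quadrupole, though perhaps without much margin.

Where might that signal go? Poor retention is unlikely for such a polar zwitterion on this type of column. Plasma suppression is possible, but your deuterated standard will reveal it and correct the ratio, and concentrating the extract would concentrate the suppressors too. Bicarbonate can form carbamates with amines, but that is reversible and I would not expect it to dominate.

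The source gives me more pause. You are spraying acetonitrile-rich solvent at 0.4 mL/min through an unheated probe, and I know from general electrospray chemistry that protonated primary amines readily hold on to acetonitrile. Much of your analyte could therefore arrive 41 units heavier, at m/z 199.2, and be discarded by a quadrupole set to 158.2. Your drying gas might strip the adduct, but I would not rely on that. The internal standard would behave identically, so the ratios would look sound while weak signals sent you towards needless enrichment. I consider this a substantial risk, although only a spectrum can show which ion wins.

For the first day, bring neat analyte and internal standard, your column and mobile phase, and the planned plasma set. We will begin with a precursor scan while introducing the standard into the real mobile phase at full flow and your gas settings, since slow syringe infusion alone could mislead us. If 199.2 is prominent, we will optimise its transitions to 158.2 and 95.1, with the matching internal standard adduct, and keep whichever transition, including your original, gives the best signal to noise in 10 ng/mL plasma.

Prepare the simple fivefold-diluted extracts, without evaporation. With the right precursor, I think they will probably reach your limit.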